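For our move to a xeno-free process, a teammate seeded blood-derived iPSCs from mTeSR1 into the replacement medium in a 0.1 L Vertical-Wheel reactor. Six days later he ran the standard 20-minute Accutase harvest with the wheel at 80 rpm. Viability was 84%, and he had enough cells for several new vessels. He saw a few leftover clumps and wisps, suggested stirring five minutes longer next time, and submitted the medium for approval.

Approval should wait until he measures recovery. Cells that burst or become caught in released DNA never get counted, so a third to two thirds of a culture can vanish while viability stays above 80%. The wisps may be that DNA, and longer stirring could worsen the loss.

He should run an expendable vessel beside an mTeSR1 control. Before settling, he should remove 3 mL of fully suspended culture and note the volume left. The pelleted sample gets 1 mL Accutase for 20 minutes at 37°C, with flicking every five minutes and trituration only at the end. The mean of three counts, divided by three, gives the pre-harvest density.

Recovery (%) = 100 × total harvested cells / (pre-harvest density × remaining culture volume).

Replicate mTeSR1 harvests set the acceptance limit. Since tube and vessel get equal enzyme time, a large deficit points toward shear rather than overdigestion. That mechanism is unconfirmed, and slower stirring, external dissociation, or Pluronic during culture would each need testing. We should retain mTeSR1 until recovery, expansion, and morphology hold over at least three vessel-to-vessel passages.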